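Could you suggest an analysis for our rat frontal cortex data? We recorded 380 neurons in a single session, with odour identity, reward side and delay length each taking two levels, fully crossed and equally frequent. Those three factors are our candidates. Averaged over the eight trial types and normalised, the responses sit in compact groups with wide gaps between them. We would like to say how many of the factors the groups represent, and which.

Groups like these arise when each neuron mainly follows one variable, so its normalised response points along or against that variable's direction. Matching groups to variables by adjusted mutual information (AMI) can undercount when correlated candidates lie close together or pooled sessions smear the groups. Your balanced factors are uncorrelated within one session, and the groups are distinct, so use the AMI maximum as usual.

1. Centre responses and candidates, scale them to unit length, and add each response's mirror image.
2. Run spherical k-means with two to eight clusters to obtain partitions U. Decide beforehand how to treat two clusters, which may just reflect mirroring.
3. For each of the seven candidate subsets, assign responses to the nearest signed variable by cosine similarity, giving V.
4. Compute AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is mutual information, E[MI] its chance expectation and H entropy.
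5. Jackknife for stability, and confirm the clustering against category-free simulations.

Report the winning subset and its size as your answer.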